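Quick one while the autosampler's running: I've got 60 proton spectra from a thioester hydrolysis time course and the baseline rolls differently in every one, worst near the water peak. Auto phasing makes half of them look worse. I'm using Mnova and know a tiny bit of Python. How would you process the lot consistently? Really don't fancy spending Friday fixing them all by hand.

I'd stay in Mnova and apply one processing template to all 60 raw FIDs. The water signal is probably misleading the auto phasing, so turn that off.

On a spectrum from mid-run, apply 0.3 Hz line broadening, zero fill to double the size and phase manually, ignoring water. Keep the first-order correction small, since too much creates roll. Add a third-order Bernstein polynomial baseline correction, excluding roughly 4.5 to 5.1 ppm. Save that as a template, apply it to everything and superimpose the results. With identical acquisition settings, only a few should need a zero-order nudge.

If the roll survives, try the Whittaker smoother, checking that it doesn't eat into your peaks. Signal suppression helps with a large water tail, while backward linear prediction of the first few points helps with waves across the whole spectrum.

Then reference the stack and integrate fixed regions far from water using Data Analysis. Plot thioester as a fraction of thioester plus product, per proton, to cancel intensity drift. Check the first, middle and last spectra against hand processing, aiming for agreement within a few percent.

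Python is only worth it if the phase wanders throughout. In that case, use nmrglue to optimise just the zero-order phase on one clean peak.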